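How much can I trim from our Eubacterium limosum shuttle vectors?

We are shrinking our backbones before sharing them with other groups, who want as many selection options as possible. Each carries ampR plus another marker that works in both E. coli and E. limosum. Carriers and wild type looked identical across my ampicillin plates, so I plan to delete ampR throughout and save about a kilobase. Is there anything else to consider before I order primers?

Test carbenicillin and broth before deleting it. In E. limosum, ampR can fail on ampicillin agar and still work under those conditions, so you may be removing a useful option.

Compare carrier and wild type with each drug, on plates and in liquid, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Keep the steps close, because carbenicillin plates may select only around 15–25 µg/ml, which threefold dilutions can skip. That range is thinly supported, so verify yours with fresh transformants and a no-DNA control.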